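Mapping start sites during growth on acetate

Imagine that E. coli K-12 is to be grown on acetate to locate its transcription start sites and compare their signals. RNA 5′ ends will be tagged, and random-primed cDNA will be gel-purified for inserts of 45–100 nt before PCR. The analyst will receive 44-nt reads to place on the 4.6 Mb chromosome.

About half the reads from such a library can be expected to contain 3′ adapter, despite the size selection. Demanding full-length matches loses them and understates sites dominated by short inserts. The evidence for that fraction is narrow, so measure it by locating adapter in a sample of raw reads. Ordinary alignment suffices when adapter is scarce and nearly all reads map.

When adapter is plentiful, trim it or match successively shorter prefixes. In the latter procedure, exact matches are set aside, the remaining reads lose one 3′ base, and the cycle repeats. Try stopping at 14–16 nt, and admit only lengths that map clearly more often than shuffled reads do. An insert is called short only if adapter follows its match.

Record position, strand and matched length, weighting a read with n locations by 1/n and also keeping unique-only counts. At each length, divide a region set's fraction of mapped reads by its fraction of the genome, using non-promoter regions as controls. Report the contrasts that remain among unique reads of admitted lengths.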